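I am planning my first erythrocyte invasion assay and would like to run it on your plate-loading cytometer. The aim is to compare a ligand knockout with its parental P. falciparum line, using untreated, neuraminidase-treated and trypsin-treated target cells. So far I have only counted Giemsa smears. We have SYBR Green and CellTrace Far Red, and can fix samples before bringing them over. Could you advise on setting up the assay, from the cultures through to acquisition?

Your dyes suit this well: Far Red marks the targets and SYBR Green detects invasion.

- Label targets with about 2 µM Far Red, then treat for an hour at 37°C with neuraminidase (67 mU/mL), trypsin (1 mg/mL) or medium. Wash thoroughly, using trypsin inhibitor after trypsin.
- Add synchronized, purified schizonts at 1% to triplicate 100 µL wells at 2% hematocrit. Incubate for 18 to 24 hours.
- Fix in 2% paraformaldehyde with 0.2% glutaraldehyde, permeabilize, treat with RNase and stain with SYBR at 1:5,000.
- Collect 50,000 Far Red positive singlets using the 488 and 640 nm lasers, with plate mixing.

Grow and assay both lines in the same medium. If they look alike in Albumax, consider repeating after two cycles in human serum, where losing a ligand sometimes costs more.

Express invasion relative to each line's untreated targets, across three experiments. Bring a pilot plate first, with uninfected, single-stained and heparin-blocked controls, plus matching smears.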